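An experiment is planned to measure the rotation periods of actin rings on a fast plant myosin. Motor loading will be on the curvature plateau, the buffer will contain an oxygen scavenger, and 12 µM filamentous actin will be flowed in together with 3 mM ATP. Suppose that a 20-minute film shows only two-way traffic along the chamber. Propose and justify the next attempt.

A good answer notes that the building material is supplied in abundance, with no evidence that yield is still climbing at that level. Output often rises and then falls as an input grows, because a different outcome takes over. Thus, turning up bacterial production of a pigment-binding protein can leave most copies unpigmented, probably by outstripping the pigment supply.

The abundant input here is actin, and with no wash, the excess remains available to land. The traffic consists of streams oriented by the inflow. Filaments must veer out of these to close into rings, and close neighbours seem to prevent it. Reading the film as evidence of too few collisions, or of a faulty motor, would send the next attempt the wrong way.

That attempt needs less actin. Ring formation is best near the onset of collective motion, at roughly 15 filaments/µm², and is delayed and reduced by loads well below saturation. Bind about 2.4 µM actin without ATP, wash, and verify the density using a known fraction of labelled filaments. Only then add ATP. Expect the first rings within about two minutes, but measure periods after ten, since some early ones dissolve. If streams remain, check the wash and dilute further.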